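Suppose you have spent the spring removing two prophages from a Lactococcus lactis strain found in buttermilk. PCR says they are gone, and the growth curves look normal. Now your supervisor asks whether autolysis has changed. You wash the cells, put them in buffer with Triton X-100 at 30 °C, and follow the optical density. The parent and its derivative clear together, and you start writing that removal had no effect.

Before you finish that sentence, think about what Triton does. It makes both strains' membranes leaky, so you may have erased the very difference you wanted. Could you just leave it out? At 30 °C, you might then get two nearly flat lines, which tell you little. So split each suspension four ways: 30 and 37 °C, each with and without 0.05% Triton. Look especially at parent versus derivative at 37 °C without detergent, where warmth alone hurries lysis along. The evidence is narrow and your strains may truly match, but run that pair before saying so.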